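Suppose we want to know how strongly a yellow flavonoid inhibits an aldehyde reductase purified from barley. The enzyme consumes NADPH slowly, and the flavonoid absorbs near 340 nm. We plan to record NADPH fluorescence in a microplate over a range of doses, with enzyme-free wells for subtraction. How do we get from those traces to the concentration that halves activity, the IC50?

Start with what each well reports. Let v be the enzymatic rate and g the fluorescence per unit NADPH at a given dose. Let d be any other signal loss per second in the reaction, and b the loss per second in its blank. The reaction fades at gv + d, so subtraction gives

corrected slope = gv + (d − b).

This tracks v across doses only if g stays constant and d − b is small beside gv. Steady dimming changes g, which calibration can in principle undo. But if b exceeds gv + d, the result is negative, and dividing by a positive g cannot rescue it.

That happens with the enzyme AKR1C3 reducing etiocholanolone. Some blanks outrun the reactions, especially at high doses of indomethacin, and no IC50 emerges, although the uninhibited assay gives a Michaelis constant. If the barley assay behaves likewise, drift would be read as a change in activity. The equation tells us how to find out.

1. On one plate, record replicate traces with and without enzyme at zero, middle and top flavonoid doses, at the intended aldehyde concentration.
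2. If blanks are equally bright, with drift and scatter small beside the uninhibited rate, keep fluorescence.
3. If they are only steadily dimmed, try NADPH standards at each dose, and verify a few wells by measuring product.
4. If drift swamps or exceeds the reaction, stop incubations in their linear phase and quantify the alcohol product chromatographically, including blanks.
5. Fit percent of solvent-control activity against log dose using the chosen readout.

A student asks, "What makes the blanks fall faster, and do we need to know before choosing?"

The cause is unresolved. Slow turnover and dimming might contribute, though steady, equal dimming cannot reverse the sign. Wells without protein might also drift differently. The choice rests on the observed traces whichever explanation holds, so run the three-dose plate first and measure product if drift dominates.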